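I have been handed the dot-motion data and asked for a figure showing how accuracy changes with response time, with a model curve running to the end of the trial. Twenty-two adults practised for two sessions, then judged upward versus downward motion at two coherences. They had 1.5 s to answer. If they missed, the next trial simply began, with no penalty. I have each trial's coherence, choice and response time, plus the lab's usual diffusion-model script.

My script holds the decision bounds fixed, so I could just discard simulated responses after 1.5 s. With drift variability, that curve would flatten above chance. But these people have learned when the trial ends, and even without a penalty they may settle for progressively less evidence. Their last answers would rest on almost nothing, leaving my endpoint about 20 percentage points too high.

I should therefore sketch an early peak and a gradual fall to roughly 50%, with the easier coherence falling further. Then I need to test that sketch.

First I will count omissions by person and coherence, expecting around 1% or fewer.

Next I will fit each set of single trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where p is the probability correct and RT is response time. Keeping b1 ≥ 0 absorbs premature guesses. I will grid-search the breakpoint a for the smallest squared error.

I will evaluate the fits at 1.5 s and report the group confidence interval. My slowest bin would read too high because it includes earlier answers.

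I need a steep decline, a near-chance endpoint and rare omissions together. Drift variability also lowers late accuracy, but enough to approach chance would leave too many trials unanswered.

Then I will compare fixed bounds with a model adding the same rising urgency signal to both accumulators, which amounts to collapsing bounds. Both get drift variability. I will estimate the signal's offset and shape without assuming an optimal last-moment surge. Alongside BIC, I will check predicted omissions and late accuracy, since rare late trials barely move the likelihood.

Findings differ between labs, and my endpoint is partly extrapolated. Before trusting it, I must confirm that the RT tail is smooth and that the same regression does not falsely reach chance on simulated fixed-bound data.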